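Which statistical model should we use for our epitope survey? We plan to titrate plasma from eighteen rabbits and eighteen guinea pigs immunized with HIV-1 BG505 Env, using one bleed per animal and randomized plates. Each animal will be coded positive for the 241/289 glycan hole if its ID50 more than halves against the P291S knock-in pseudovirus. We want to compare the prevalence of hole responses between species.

Pseudoreplication is the usual objection here, but you have one outcome per animal. My concern comes earlier, where a single perturbation defines that outcome. Disturbing one part of a molecule can disturb others linked to it, so the effect you name absorbs effects you never measured. Kinase researchers meet this with a BRAF mutation intended to break dimers: it also weakens some inhibitors' binding, making their effects seem more dimer-dependent than they are.

Your named effect is escape from hole antibodies, and your unmeasured one is escape from adjacent C3/V4 antibodies, which P291S also blocks. That is documented in guinea pigs, at an unknown frequency. It could inflate prevalence unevenly, creating or concealing a species difference that no model will repair.

Don't code P291S loss as hole specificity. Assay the 241, 289 and 465 knock-ins individually beside C3/V4 mutants, calculate 100 × mutant ID50 / parent ID50, and flag values under 50. Code 241 loss with C3/V4 mutants largely spared as probable hole, checking footprints because fusion-peptide antibodies can behave similarly. Code losses at 357–360 or 396 as C3-region. Narrow that to C3/V4 given 339/392 dependence with 241 unaffected, or provisionally to C3/465 given T465N loss with 241 and 289 tolerated. Allow mixed responses, then compare species with Fisher's exact test, listing P291S-only animals separately as unresolved.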